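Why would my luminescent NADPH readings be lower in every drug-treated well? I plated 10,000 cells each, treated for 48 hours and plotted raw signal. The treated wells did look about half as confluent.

Most likely you simply have fewer cells. Raw luminescence reflects the whole well, so half the cells gives roughly half the signal even if NADPH per cell is unchanged.

- Divide background-subtracted signal by cell counts or DNA content from matched wells. Protein is better if the drug changes cell size, while ATP is a poor choice because it can shift with metabolism.
- Repeat at 2 to 6 hours, before cell numbers diverge, with an untreated titration of about 2,500 to 40,000 cells to check linearity.
- If a drop survives normalization, add drug to an NADPH standard to rule out inhibition of the detection enzymes.

For redox status, split each lysate and measure NADP+ after acid treatment and NADPH after base treatment. Their ratio is largely independent of cell number.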